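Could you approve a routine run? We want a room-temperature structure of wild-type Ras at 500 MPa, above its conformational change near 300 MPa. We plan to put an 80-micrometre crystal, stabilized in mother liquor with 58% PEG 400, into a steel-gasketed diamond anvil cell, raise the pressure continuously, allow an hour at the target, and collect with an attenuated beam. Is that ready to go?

Your route takes an ordered solid through a change in the shape of its building blocks, and the only rest comes afterwards. Neighbours in a lattice are probably slow to change in concert, so a continuous push leaves some converted and others not, and the repeat is lost. For your crystal, that means diffraction will disappear around 300 MPa, before the hour of settling begins. You can't count on its return, and might decide that Ras won't tolerate 500 MPa.

It will, if you put a long wait well below the transition, so make that change before running. Stop near 200 MPa and leave the crystal for 12–16 hours. Weaker spots at this stage are no reason to discard it. Next morning, read the pressure again and go up to 500 MPa. I would try 50 MPa every 5–10 minutes, although that pace is a guess. Start collecting when both the pressure and the unit cell have stopped drifting.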